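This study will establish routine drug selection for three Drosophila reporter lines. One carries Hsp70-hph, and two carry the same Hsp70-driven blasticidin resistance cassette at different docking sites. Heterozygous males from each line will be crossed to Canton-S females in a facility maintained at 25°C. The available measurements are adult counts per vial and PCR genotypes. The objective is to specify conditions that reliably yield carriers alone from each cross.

Induction and dose will be assessed jointly for each line. Titration at 25°C alone could find no usable dose, because basal Hsp70 expression may leave carriers vulnerable. We anticipate needing heat for hph, although that expectation rests on a single cassette and site. Blasticidin resistance can be adequate without heat at one site and inadequate at another, so those lines will not be pooled.

Each cross and a Canton-S control will receive vehicle and graded doses, with and without heat shock, in four vials per condition. Heated vials will spend 30 minutes at 37°C, three-quarters submerged, 24 hours after setup and again on days 3, 5 and 7. This schedule is workable but has not been optimised.

The primary outcome will be adults through day 21 on drug divided by adults on vehicle within the same heat treatment. We will accept the lowest dose giving no control survivors, approximately 50% relative survival and exclusively PCR-positive adults. Values well below 50% will prompt review of induction and dose. Heat will be omitted only where unheated vials meet all three criteria.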